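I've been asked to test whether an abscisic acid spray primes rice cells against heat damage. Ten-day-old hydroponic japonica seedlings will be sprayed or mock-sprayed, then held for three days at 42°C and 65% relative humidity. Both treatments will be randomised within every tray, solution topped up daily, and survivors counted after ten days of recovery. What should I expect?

Hot spots in the chamber are the obvious worry, but randomising within trays takes care of them.

What catches my eye is that the treatment acts on evaporation, and the test keeps a moist surface in hot, unsaturated air for days. Whenever loss outruns resupply, tissue dries, however large its reservoir, and anything that slows the loss looks protective. Abscisic acid closes stomata, so I suspect the sprayed seedlings will survive better, and I could mistake saved water for hardier cells.

Young rice can dehydrate fatally in this regime with its roots submerged. Near-saturated air improves survival despite suppressing cooling, probably by limiting water loss. I'll therefore run both treatments at 65% and near saturation, with about 50 seedlings per group in three independent experiments, and follow leaf relative water content for at least 36 hours. If the spray's benefit shrinks in humid air, water retention is implicated. Only a benefit that persists there would suggest additional protection.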